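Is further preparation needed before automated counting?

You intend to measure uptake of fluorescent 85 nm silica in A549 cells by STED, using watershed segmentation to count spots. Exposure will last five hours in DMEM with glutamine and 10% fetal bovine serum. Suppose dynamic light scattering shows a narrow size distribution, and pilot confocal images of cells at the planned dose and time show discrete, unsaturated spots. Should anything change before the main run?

No change is needed. Counting fails after serum-free exposure, when silica that looks well dispersed in suspension covers A549 cells in micrometre-sized clumps. These saturate the detector and erase the intensity dips that watershed segmentation needs. Your medium contains serum, and your evidence of dispersion comes from the exposed cells themselves, at the dose and time you will use. Separate, unsaturated spots are suitable input for the algorithm. Acquire the STED stacks, run the watershed as planned, and report objects per cell in DMEM with 10% serum.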